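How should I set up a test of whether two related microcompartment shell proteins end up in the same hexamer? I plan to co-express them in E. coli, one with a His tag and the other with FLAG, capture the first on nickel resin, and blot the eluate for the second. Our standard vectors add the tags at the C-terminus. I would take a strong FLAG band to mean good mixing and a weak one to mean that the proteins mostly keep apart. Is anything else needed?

**Best answer:** A weak band can reflect where you put the tags. Synechocystis CcmK3 and CcmK4 do co-assemble, yet give reduced signals when both tags are C-terminal or both N-terminal. That pair calls for N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. Other pairs work well with two C-terminal tags, so your vectors are a reasonable start.

Choose a soluble subunit as bait. Make a positive control by co-expressing His-tagged and FLAG-tagged copies of it. For a negative control, express bait and partner in separate cultures and combine the cells before lysis. Run lysate, soluble fraction and eluate on both a stained gel and an anti-FLAG blot, with the controls alongside.

Read the stained gel first, because an eluate with no bait tells you nothing about mixing. If the bait is scarce or fragmented, try its tag at the other end. If the bait looks good but the partner is faint, try moving FLAG before you call the mixing poor. Keep the design that gives intact bait and a clear partner band that is missing from the negative control.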